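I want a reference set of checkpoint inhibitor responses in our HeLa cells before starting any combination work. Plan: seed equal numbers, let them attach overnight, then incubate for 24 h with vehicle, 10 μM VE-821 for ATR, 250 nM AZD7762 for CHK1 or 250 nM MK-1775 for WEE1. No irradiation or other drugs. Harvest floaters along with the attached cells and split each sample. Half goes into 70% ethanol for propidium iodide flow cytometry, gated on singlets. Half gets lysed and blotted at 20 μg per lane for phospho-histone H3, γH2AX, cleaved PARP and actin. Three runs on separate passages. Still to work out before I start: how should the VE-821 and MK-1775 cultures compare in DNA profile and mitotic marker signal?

MK-1775 should give the larger response, with fewer G1 cells, more cells in late S phase or at 4N, and higher phospho-histone H3. The VE-821 cultures should stay much closer to vehicle, with a largely normal DNA profile and little or no rise in the mitotic marker. The size of the MK-1775 effect is less certain than its direction, since 250 nM is a moderate dose.

The difference follows from what each kinase does in an undamaged cycle. WEE1 continually restrains CDK1 and CDK2 through inhibitory phosphorylation. Blocking it disturbs replication and pushes cells into mitosis early, where they tend to stall with phosphorylated H3. HeLa cells have little p53 function to protect them, so I also expect more γH2AX, some cleaved PARP and some sub-G1 material. Collecting floaters keeps the rounded mitotic and dying cells in the sample.

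ATR matters most when forks stall or DNA is damaged. Without added stress, inhibiting it for about one cycle leaves WEE1 available to restrain CDK1, so most cells should still divide, although slight S-phase changes or some γH2AX are possible.

Could a flat VE-821 result just mean that ATR was never inhibited? That would take a bad stock or unusually poor uptake. The compound enters cells readily, and 10 μM is at the upper end of the usual range for suppressing ATR-dependent CHK1 phosphorylation. A mild response is what working inhibitor should produce here, so I will keep that dose.

Propidium iodide cannot separate G2 from mitosis, so I will read it alongside the blot. A larger 4N fraction with stronger phospho-H3 relative to actin indicates mitotic accumulation. Across the three passages, the expected order for both is MK-1775 above VE-821, with VE-821 near vehicle.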